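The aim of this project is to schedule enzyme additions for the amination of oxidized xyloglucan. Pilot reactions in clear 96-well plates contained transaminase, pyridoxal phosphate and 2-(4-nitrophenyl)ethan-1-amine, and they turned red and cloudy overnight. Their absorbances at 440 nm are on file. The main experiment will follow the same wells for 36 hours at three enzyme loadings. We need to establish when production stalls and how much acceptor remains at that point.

Only readings taken through each plate's original seal will enter the analysis. Pilot values will be excluded because suspended precipitate is only semi-quantitative. Changing seals discards deposited signal and could mimic a stall.

Quadruplicate 200 µL reactions will be sealed with clear adhesive PCR film, read at baseline, and shaken film side down (37 °C, 600 rpm), so that precipitate forms a transparent coating on the wetted adhesive. For every measurement, plates will be righted, read still sealed at 440 nm (nine positions averaged), and inverted again.

Identically handled, fully reacted pyruvate standards (0.1–1.0 mM) will supply the calibration line. We will calculate product as (blank-corrected absorbance − intercept) / slope, and remaining acceptor as initial oxidized residues minus product. Conditions exceeding 1.0 mM will be rerun at lower volume with new standards, since their plateaus may reflect the assay's limit. Film and liquid will be read separately at the end to detect gel-trapped color.

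Fresh enzyme will be tested where valid curves flatten with acceptor remaining. Because the signal reports donor consumption and evidence on polymers is thin, direct product analysis will be used to check the final schedule.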